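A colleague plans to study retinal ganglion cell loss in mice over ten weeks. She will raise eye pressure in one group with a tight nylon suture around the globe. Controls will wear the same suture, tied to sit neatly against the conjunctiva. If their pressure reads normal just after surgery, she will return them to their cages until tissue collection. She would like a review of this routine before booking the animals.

The controls need more than one reading. In Long Evans rats, a snug suture that leaves pressure normal at surgery produces sustained hypertension in about half of eyes within three to five weeks. Those eyes lose ganglion cells, narrowing the difference between groups. Whether mice respond alike is unsettled, so she should assume they need monitoring too. Slack ties make the rise less frequent in rats, though some eyes still develop it. She should leave visible gaps under each control suture, measure pressure weekly through week ten, and exclude eyes that fail a pressure rule set beforehand.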